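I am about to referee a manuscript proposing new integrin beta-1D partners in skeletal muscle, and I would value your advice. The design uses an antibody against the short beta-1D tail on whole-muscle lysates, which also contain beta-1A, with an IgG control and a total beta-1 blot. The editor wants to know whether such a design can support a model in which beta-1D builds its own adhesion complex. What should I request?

Ask for a beta-1A-specific blot of the beta-1D eluate, beside the input and matched IgG and anti-beta-1A pulldowns. A total beta-1 blot cannot show which isoform came down. The LAMP2B tail antibody ab18529 also precipitates substantial LAMP2A, and it is conceivable that their antibody likewise captures both variants.

If beta-1A exceeds background, shared partners must stay unassigned. Suggest that they try muscle cells lacking only beta-1A, confirming that beta-1D and the candidates remain. Recommend major revision, and make acceptance of the beta-1D-specific model conditional on this evidence.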